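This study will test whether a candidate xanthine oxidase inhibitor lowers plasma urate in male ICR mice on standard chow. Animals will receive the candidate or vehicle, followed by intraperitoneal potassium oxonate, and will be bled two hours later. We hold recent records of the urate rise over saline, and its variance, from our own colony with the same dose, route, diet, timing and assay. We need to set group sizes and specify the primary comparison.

The usual starting point is to size groups from existing injection data, and we will do so. That shortcut fails for gavage: ICR urate can remain near saline four hours after 1.5 g/kg twice daily for up to three days, reaching only about 120 µM with inosine, whereas 250 mg/kg daily for a week can raise it in Kunming mice, with kidney injury. Such mixed laboratory results warrant piloting unmatched regimens. Our records match our injection protocol, so we will compare candidate and vehicle by Welch's test, checking induction against concurrent saline controls.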